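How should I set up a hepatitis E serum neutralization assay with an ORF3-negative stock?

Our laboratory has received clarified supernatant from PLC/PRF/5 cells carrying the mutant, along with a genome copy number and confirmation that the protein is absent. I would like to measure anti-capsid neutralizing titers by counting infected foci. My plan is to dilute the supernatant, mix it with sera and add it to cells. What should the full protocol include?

It needs a detergent step, or positive sera may look negative. Losing ORF3 nearly abolishes release from A549/D3 cells, but PLC/PRF/5 cells continue to release roughly wild-type amounts of quasi-enveloped virus. That membrane blocks anti-capsid antibodies and survives pelleting.

1. Combine nine volumes of supernatant with one volume of 10% (w/v) sodium deoxycholate in water. Carry a mock-treated portion alongside it.
2. Leave both at 37°C for 2 hours.
3. Centrifuge in 50 kDa polyethersulfone ultrafiltration units for 10 minutes at about 3,300 × g. Save what stays above the filter.
4. Put virus-free medium through the same treatment and apply it to your readout cells. Add buffer exchanges if it is toxic.
5. Titrate the processed virus by focus formation. Genome counts mislead because the mutant needs several times more copies per focus than wild type. Verify that your readout line supports foci, particularly A549/D3, where it propagates poorly.
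6. Try known positive and negative sera on both portions. Dose-dependent inhibition that appears only after treatment indicates shielding. Scattered infection throughout the positive serum series suggests leftover envelope.
7. Test unknowns in fourfold dilutions against treated virus, starting with about 100 focus-forming units and 1 hour at 37°C before inoculation. Report the reciprocal dilution that halves the count.

To verify membrane removal, run both portions on 10–60% iodixanol gradients at 255,000 × g for 4 hours at 4°C and measure viral RNA by fraction. Expect the peak to move from around 1.17 to around 1.24 g/mL, though the shift matters more than the exact values. Skip detergent only when untreated virus is already dense and just as neutralizable.

The evidence is limited to a narrow genotype 3c setting, so repeat these checks for other strains, producer lines or lysates. Your titers will describe activity against exposed capsids and will not establish protection from circulating enveloped virus.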